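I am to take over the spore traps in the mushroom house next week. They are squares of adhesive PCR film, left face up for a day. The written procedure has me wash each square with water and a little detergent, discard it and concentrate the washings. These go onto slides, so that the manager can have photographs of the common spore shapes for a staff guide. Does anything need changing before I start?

These washings end up under a microscope, and nobody is asking for DNA. That settles most of it for me.

I did pause at discarding the film. When fungal spores are soaked off adhesive PCR film with acetone or ethanol and the dried residue is extracted, the qPCR signal can vanish altogether. The data are sparse and the reason is unsettled. If this were a DNA job, I would bead-beat the film itself, after checking recovery from spiked squares, because some adhesives fail that way and an undamaged square is no assurance.

But I have no extraction and no amplification to protect. I need whole spores whose outlines, walls and septa can be photographed, and beating would destroy them. Any spores left on the film will be missing from my slides, but the manager wants example pictures and has no use for a total count.

I will wash the squares as written, concentrate the spores gently, mount them and take the photographs.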